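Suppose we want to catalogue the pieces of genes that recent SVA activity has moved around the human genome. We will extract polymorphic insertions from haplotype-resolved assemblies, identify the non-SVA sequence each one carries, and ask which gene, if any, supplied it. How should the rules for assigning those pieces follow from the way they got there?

Transcription runs past a source SVA, and the extra sequence is reinserted with it, gaining a poly(A) tail and flanking target-site duplications (TSDs).

That extra sequence can be merely 9 bp, too little to map genome-wide. A 30 bp minimum loses it, so compare short 3′ segments directly with candidate sources and their flanks.

Copying also multiplies matches, so demanding uniqueness loses longer fragments. After filtering on identity, eliminate as origins hits bearing the marks of copying: a following poly(A), or one TSD pair enclosing both hit and SVA.

Credit a gene where one origin survives, and record several survivors as ambiguous.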